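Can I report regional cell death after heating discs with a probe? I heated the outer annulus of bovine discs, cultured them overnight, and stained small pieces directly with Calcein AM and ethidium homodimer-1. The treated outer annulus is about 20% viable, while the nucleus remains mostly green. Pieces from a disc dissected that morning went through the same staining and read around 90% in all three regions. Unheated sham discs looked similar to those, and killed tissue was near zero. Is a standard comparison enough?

Yes, you can go ahead with the standard comparison. A red outer annulus beside a green nucleus deserves a second look, because calcein sometimes fails to reach living cells in dense matrix while ethidium continues to label dead ones. When that happens, however, healthy outer annulus looks dead too.

Your freshly dissected outer annulus read around 90% with the very same staining. That shows that living cells in this region are being labeled under your conditions, so there is no reason to add a collagenase digestion. Your shams also show that handling and overnight culture do not account for the loss.

Keep the imaging settings fixed across groups, count at least three fields per piece away from the cut surfaces, and express viability as 100 × green/(green + red). Average the fields to get one value per region for each disc, then compare heated with sham discs. Show the fresh and killed controls alongside them, and report the drop as cell death associated with heating.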